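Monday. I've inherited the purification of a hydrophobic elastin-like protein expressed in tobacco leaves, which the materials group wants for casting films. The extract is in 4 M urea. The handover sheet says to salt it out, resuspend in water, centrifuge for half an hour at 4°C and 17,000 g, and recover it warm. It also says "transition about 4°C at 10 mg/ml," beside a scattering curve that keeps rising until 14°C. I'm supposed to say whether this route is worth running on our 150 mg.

A quick answer would write off the batch because the listed transition equals the spin temperature. But 4°C is only the foot of that curve, so most of the protein should stay up. Promising all 150 mg would be wrong too, since even a clear solution can hold aggregates that pellet.

The line I most want to change is the half hour. Provisionally, that leaves me about 65%, or just under 100 mg, whereas a brief spin leaves about 80%, or 120 mg. Those rules of thumb come from one construct, and leaf material may behave differently, so I need my own numbers.

First I'll get rid of the urea by precipitating with as little ammonium sulfate as works, trying 0.4 M. I won't add urea back to protect the cold step, because 4 M can shift the transition past any temperature I'd want to use. Each gram of pellet gets about 7.5 ml of cold water.

Next I'll repeat the dynamic light scattering at the concentration I actually get, going up from 0°C by 2°C at a time. I only need the trend, to see where aggregation begins and finishes. If it has already finished at 4°C, quick spinning probably won't save it.

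Then I'll spin aliquots for 2, 5, 10, 20 and 30 minutes and put a probe in each afterward, in case the rotor warms them. Both fractions go on a gel. After correcting the densitometry for dilutions and volumes, I'll divide pellet product by total product to get the loss. My forecast becomes 150 mg × (1 − loss).

The main batch gets 2 minutes unless the contaminants need longer. Its supernatant will stand for 30 minutes at room temperature before a 20-minute spin at 25°C. Finally, I'll redissolve that pellet cold and check a gel and A260/A280 before handing anything over.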